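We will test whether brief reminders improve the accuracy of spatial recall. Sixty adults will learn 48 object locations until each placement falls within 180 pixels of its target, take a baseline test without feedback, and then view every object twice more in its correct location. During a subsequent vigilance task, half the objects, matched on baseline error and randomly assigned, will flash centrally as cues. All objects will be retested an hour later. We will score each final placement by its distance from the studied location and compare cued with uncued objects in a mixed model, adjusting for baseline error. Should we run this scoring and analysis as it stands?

Distance from the studied location is a sound measure when that location is what participants are trying to remember and what a reminder would reactivate. The main threat is the baseline test. Recalling a wrong position without feedback can establish that position in memory, so a later cue might strengthen the mistake, and a real memory effect could be missed. Here, however, every object is seen twice more in its correct place before cueing. The most recent and repeated experience is therefore the correct one, which makes this concern small. Any remaining reinforcement of errors would also properly count against the stated outcome of accuracy.

That restudy means baseline error is an imperfect measure of memory at the moment of cueing. It is still measured before the intervention, and assignment is random, so adjusting for it should improve precision without biasing the comparison. Restudy could also reduce the room for improvement, but 48 locations, a criterion that tolerates 180 pixels of error and an hour's delay should leave measurable variation on a continuous score.

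Central presentation might draw cued placements toward the middle of the screen. Yet the cues are brief, occur in a separate task and share one uninformative position, so they are unlikely to compete strongly with well practised locations. Occasional guesses or swaps will skew the errors, but with 60 participants and 24 objects per condition, the comparison of mean error should be reasonably robust. An ordinary mixed model allowing for participants, objects and individual differences in the cueing effect suits this structure.

None of these concerns seems likely to undermine the test. Yes, run the scoring and analysis as planned.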